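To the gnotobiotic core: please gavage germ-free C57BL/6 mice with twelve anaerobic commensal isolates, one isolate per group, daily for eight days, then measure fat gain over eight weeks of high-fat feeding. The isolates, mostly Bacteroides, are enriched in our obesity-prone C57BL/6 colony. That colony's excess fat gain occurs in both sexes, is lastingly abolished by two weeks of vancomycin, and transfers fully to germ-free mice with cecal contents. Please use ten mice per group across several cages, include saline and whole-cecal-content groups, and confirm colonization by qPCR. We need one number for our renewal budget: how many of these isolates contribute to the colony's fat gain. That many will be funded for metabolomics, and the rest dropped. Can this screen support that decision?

The screen registers whether an isolate, alone in a germ-free gut, adds fat relative to saline. The budget asks whether it contributes within a community.

Replicate cages address cage effects, qPCR catches failed colonization, and whole cecal contents show that recipients can develop the phenotype. Sex is no obstacle, since both sexes are affected.

A positive could nevertheless be nonspecific. Germ-free mice tend to be lean, and an ordinary fermenter may add fat without explaining this colony's excess.

A negative matters more, because it ends funding. An organism that supplies another species with substrate, or needs a partner's products, could colonize well and do nothing alone. Cecal transfer cannot exclude this, because it moves all partners together. Nor does vancomycin implicate a lone actor. It chiefly targets Gram-positive bacteria, although high gut concentrations can also deplete Bacteroides. Its effect therefore fits the loss of a Gram-positive partner, such as one that converts bile acids that Bacteroides have deconjugated. All twelve isolates could then score negative, with every control working, even though several contribute.

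Detecting such contributions requires removing isolates from a community that produces the phenotype. The vancomycin-treated colony offers a background that should lack the excess fat gain while accounting for the general effect of colonization.

The screen as designed therefore cannot supply the number. Instead, first compare germ-free recipients of post-vancomycin contents, those contents plus all twelve isolates, and untreated contents. If the pool restores fat gain, omit isolates from it, confirming by qPCR that the background does not resupply them. Omit related isolates together before testing them singly, since they may substitute for one another. If the pool fails, a missing partner remains possible and the count stays unresolved. The renewal should budget for this staged test, without dropping any isolate for failing alone.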